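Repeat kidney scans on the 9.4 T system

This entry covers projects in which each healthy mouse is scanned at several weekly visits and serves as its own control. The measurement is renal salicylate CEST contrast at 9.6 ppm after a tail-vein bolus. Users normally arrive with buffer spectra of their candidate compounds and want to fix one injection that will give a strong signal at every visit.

A ranking taken straight from those spectra would discard aspirin, which may give the brightest kidneys. It is silent until hydrolyzed, but a mouse accomplishes that within minutes, leaving delivery as the apparent deciding factor.

1. Schedule aspirin DL-lysine and sodium salicylate at separate pilot visits, in random order. Only an animal can show whether the precursor outperforms its product.
2. Prepare each at 300 mM immediately before injecting 100 µL. This matches molar doses and limits hydrolysis in the vial. Confirm that repeated dosing is tolerated, because the dose is high.
3. Record a B0 map, unsaturated images and new baselines at each visit, since conditions drift. Use 6 µT saturation for 3 seconds.
4. Alternate ±9.6 ppm for 60–70 minutes. Contrast climbs faster with aspirin, but both curves crest around 30–40 minutes.
5. Divide the +9.6 ppm signal by the unsaturated signal, subtract the ratio from one, and remove the baseline mean to isolate enhancement.
6. Adopt whichever agent wins within animals. Aspirin may give about triple the contrast, but that estimate is tentative and needs verifying on this magnet.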